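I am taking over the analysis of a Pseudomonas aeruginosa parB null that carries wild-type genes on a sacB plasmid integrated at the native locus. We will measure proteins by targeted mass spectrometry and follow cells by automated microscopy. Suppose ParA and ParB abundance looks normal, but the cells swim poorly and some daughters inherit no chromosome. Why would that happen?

Mass spectrometry, like a blot, tells me how much protein is there without proving that it works. This kind of integrant can keep both defects at normal-looking Par levels, though the evidence is a single unquantified observation. Nobody knows why. A slight ParA-to-ParB imbalance might do it, or the inserted DNA might disturb neighboring genes or the replication origin.

Restoring the locus corrects both traits. I will select plasmid excision, verify the wild-type locus by PCR and sequencing, and image the revertant beside parent, null and integrant under matched conditions. Only a defective revertant will send me after secondary mutations.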